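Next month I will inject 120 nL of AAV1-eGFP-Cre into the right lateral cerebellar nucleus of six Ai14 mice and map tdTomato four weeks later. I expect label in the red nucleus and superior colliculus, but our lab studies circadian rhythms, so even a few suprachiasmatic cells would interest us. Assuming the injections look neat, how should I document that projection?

Expect a few suprachiasmatic cells, but do not assume they are cerebellar targets. This injection tends to infect some parabrachial neurons however neat it looks, a little Cre is enough to turn on tdTomato, and the suprachiasmatic nucleus receives parabrachial input. Image the right parabrachial nucleus from end to end, along with its other targets, including reuniens and amygdala. Red parabrachial cells alone will not prove leakage, because the cerebellum innervates them too. Report the red nucleus and colliculus confidently, and describe the suprachiasmatic label as unresolved until retrograde tracing confirms the connection.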